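On a yeast run-on array, short genes give too strong a signal from newly labelled RNA, even after correction against genomic DNA. Polymerase movement during labelling may be responsible. Unless the excess length trend is removed, shortness is counted as transcription.

In ChIP-seq, which locates proteins by the DNA captured with them, certain sites contribute more DNA from the outset, probably through easier recovery. Without sequencing that input, abundance is counted as binding. Both methods fold two quantities into one number.

**Exercise**

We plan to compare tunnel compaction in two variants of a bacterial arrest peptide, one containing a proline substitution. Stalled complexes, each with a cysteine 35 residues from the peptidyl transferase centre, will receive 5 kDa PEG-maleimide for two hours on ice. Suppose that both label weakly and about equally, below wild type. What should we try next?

**Solution**

Here too, a lone number is being asked to describe samples that may differ in two ways. An unmeasured contribution can create a difference or conceal one. Burial is our target, as transcription and binding were above. The extra quantity, like gene length or input DNA, is the level at which a construct labels when exposed.

We might conclude that both variants are equally compact, and tighter than wild type. But position 35 is outside the tunnel in this peptide. Compact wild type plateaus at 40–50%, extended variants near 25%, and a compact variant can plateau that low too. Weak labelling establishes neither shape.

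Next, move the cysteine while keeping the chemistry fixed. Add positions 40 and 45 to establish each plateau, and 30, 25 and 20 to find the fall. Unlike ChIP input, this reference comes from other positions along the chain. Divide by it and locate the halfway crossing. An extended variant should remain near its plateau at 30, protecting only about 21–25 residues, whereas a compact one should already have dropped, protecting about 31–35.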